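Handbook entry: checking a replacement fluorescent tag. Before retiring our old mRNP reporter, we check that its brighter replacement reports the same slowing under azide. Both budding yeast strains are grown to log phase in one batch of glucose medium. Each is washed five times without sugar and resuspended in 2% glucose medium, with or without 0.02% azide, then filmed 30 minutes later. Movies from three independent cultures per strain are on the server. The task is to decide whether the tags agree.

Equal azide doses can mislead when some cultures are dosed directly and others are washed first. Direct dosing slows particles much more, possibly by acidifying the cytosol further. Here both strains receive the same wash and resuspension, so use the ordinary comparison.

1. Track both reporters with the same frame interval and linking rules, because analysis choices can shift apparent mobility.
2. For each sample, fit the ensemble mean square displacement over the first ten lags and call the slope K. Short lags contain the most displacement pairs.
3. Calculate 1 − K(azide)/K(no azide) for each culture. Using its own control accounts for differences in baseline mobility.
4. Estimate the difference between tags and its confidence interval, using cultures as replicates, because tracks from one culture are not independent repeats.
5. Accept the replacement if that interval lies within the tolerance chosen beforehand. If it is too wide to decide, add cultures.

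No second delivery arm is needed. Record the shared preparation with the result so that later users can repeat it.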